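A biochemist naturally assumes that a protein stays flexible until the crosslinker goes in. But two cysteines placed close together to receive that crosslinker can probably bond unaided. The untreated sample then acts locked, and locking seems to achieve little.

A microbiologist may likewise assume that omitting manganese will expose mutants that cope badly without it. Iron in the medium can keep them growing, possibly because many enzymes take either metal. Both workers have a control that already enjoys some equivalent of the treatment.

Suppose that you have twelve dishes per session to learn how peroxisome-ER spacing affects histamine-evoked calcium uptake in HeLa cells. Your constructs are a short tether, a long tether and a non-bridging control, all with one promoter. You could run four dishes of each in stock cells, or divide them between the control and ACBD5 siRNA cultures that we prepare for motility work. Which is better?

Stock cells also have an equivalent of the treatment, leaving less for any addition to contribute. Their own tether, ACBD5, holds the organelles together before your construct arrives, much as the spontaneous bond would hold the protein. Both constructs can raise uptake there and seem interchangeable, although only the long one detectably rescues depletion, and only partly. Masking is the probable reason, on thin evidence.

Divide the dishes. Removing the background is only half the remedy here, because linkers can change both targeting and peroxisome position. Equal expression therefore does not isolate spacing.

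1. Give control or ACBD5 siRNA 72 hours before imaging, and confirm depletion by immunoblot.
2. Transfect each construct, with sensor, into both backgrounds 24 hours before imaging.
3. Match cells for peroxisomal tether signal and peroxisome distance from the nucleus.
4. Add 100 µM histamine in calcium-free buffer, recording baseline, peak and rise.
5. Across independent transfections, test whether depletion changes the difference between tethers.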